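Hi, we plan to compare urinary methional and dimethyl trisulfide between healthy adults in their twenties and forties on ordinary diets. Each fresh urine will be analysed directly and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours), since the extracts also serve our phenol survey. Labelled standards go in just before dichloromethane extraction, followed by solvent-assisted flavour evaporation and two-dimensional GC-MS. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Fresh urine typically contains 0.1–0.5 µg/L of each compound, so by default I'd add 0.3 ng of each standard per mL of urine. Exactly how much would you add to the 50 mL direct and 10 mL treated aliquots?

We can start with the direct aliquot. At 0.1–0.5 µg/L, 50 mL contains 5–25 ng of each compound, so 15 ng of standard gives ratios of 0.33–1.7, comfortably within calibration. The same rule gives 3 ng for the treated 10 mL, which covers concentrations only up to 1.5 µg/L. That works if treatment raises the higher concentrations no more than threefold.

Neither compound is an ordinary glucuronide or sulfate aglycone, so we might expect little change. But Helix pomatia preparations are crude digestive extracts, bringing other enzymes, protein and potentially their own odorants. We are also holding urine warm for 15 hours. Methionine can degrade to methional and methanethiol, and methanethiol can oxidise onward to dimethyl trisulfide. With urinary methionine on the order of a milligram per litre, just 1% conversion would give about 7 µg/L methional, or a ratio above 20. That yield is illustrative, but it shows how little side chemistry would defeat the default.

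Losses during extraction and evaporation worry us less, because the labelled standards track them. The standards cannot distinguish original analyte from material formed during incubation, however, and diluting an over-range extract will not change its ratio. Fresh-urine concentrations therefore cannot fix the treated spike.

We would add 15 ng of each standard to the direct aliquots, but 3 ng carries a real risk of putting treated aliquots beyond calibration, and no exact replacement follows from these data. We would first treat a few urines from each age group and spike replicate 10 mL portions with 3, 30 and 300 ng, then set each standard near its measured median amount. An incubated enzyme-in-buffer blank would show what the preparation itself contributes, with the direct aliquots remaining our measure of what people excreted.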